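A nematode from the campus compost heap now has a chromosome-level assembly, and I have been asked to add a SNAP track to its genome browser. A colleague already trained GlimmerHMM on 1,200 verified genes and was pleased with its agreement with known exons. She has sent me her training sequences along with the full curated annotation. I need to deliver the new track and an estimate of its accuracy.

Her success tells me little about whether those sequences suit SNAP. They include some length of neighbouring DNA, and the programs respond to it differently. A kilobase per side may slightly help GlimmerHMM while lowering SNAP's exon sensitivity and specificity by up to around ten points. That would be like throwing away most of her genes.

I will go back to the annotation, put aside a test chromosome and a tuning set, and recut the remaining loci with margins of 250, 500 and 1,000 bases. Coordinates must move with the margins, and no locus may vanish. Both finders get retrained on every cut and run over the tuning chromosomes.

Inside verified coding spans, I will ask what share of true exons is recovered exactly and what share of called exons is exactly right. Each track will use its own winning margin. I cannot assume that worms favour short ones, as the evidence is sparse, so I will redraw the training genes to check stability. My reported accuracy will come from a single scoring of the test chromosome.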